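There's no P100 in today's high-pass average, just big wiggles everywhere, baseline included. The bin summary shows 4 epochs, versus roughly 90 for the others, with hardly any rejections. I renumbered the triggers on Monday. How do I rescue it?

Most likely your bin definitions still use the old high-pass trigger codes, so the trials never reached the average. With 4 epochs instead of 90, the noise is nearly five times larger, enough to bury a P100 and fill the baseline with wiggles. If the triggers were recorded, this is fully recoverable.

Back up the raw file, then count each event code in the continuous recording and compare the counts with your stimulus log. In ERPLAB, use the EventList summary, or in MNE, run np.unique(events[:, 2], return_counts=True). You should find one of three things:

- If about 90 events carry the new high-pass code, update the bin descriptor file or event_id mapping. Then redo bin assignment, epoching, artifact rejection and averaging from the continuous data. If the bin requires a correct response, check the response codes too.
- If another code has about 90 too many, two conditions now share a number. Separate them using the trial order in the log. Your other bins look normal in size, so check codes you don't usually analyse.
- If the events are missing, the new code may not have been sent properly, for example because it exceeds 255 on an 8-bit port. Rebuild the onsets from the log's timestamps, aligning them to the surviving triggers with a linear fit to allow for clock drift. Check that the fit reproduces those triggers to within a few milliseconds.

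If the log shows that only four high-pass trials were presented, or you have no usable timing record, you'll need to rerecord that condition.

After the fix, expect roughly 90 epochs and a baseline as quiet as the others, although the high-pass P100 may differ in size and latency. Find out what those four epochs were, and verify the other bins against the log, because swapped labels can still give normal counts. Recheck everything recorded since Monday, keep the old mapping for earlier sessions, and make the script stop whenever a bin count is unexpectedly low.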